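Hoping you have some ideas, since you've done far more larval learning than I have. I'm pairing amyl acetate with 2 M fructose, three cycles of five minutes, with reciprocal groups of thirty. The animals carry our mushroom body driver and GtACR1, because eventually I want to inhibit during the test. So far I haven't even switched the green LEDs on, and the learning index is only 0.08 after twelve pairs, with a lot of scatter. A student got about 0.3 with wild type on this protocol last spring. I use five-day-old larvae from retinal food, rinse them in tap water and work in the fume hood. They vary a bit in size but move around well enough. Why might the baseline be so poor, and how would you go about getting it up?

My first suspect is room light, since retinal-fed GtACR1 larvae are sensitive enough that hood lighting could partly silence the mushroom body. I'd work through these:

1. Rear in darkness, and train and test under dim red light. Compare your larvae with and without retinal, alongside wild type, for about ten pairs each. Recovery in the dark points to light.
2. If wild type also fails, use fresh odor and fructose plates, check the student's dilution, and keep lids on against drafts. Use four-hour egg lays and pick only feeding third instars, since mixed ages add scatter.
3. If only your genotype fails, even without retinal, test each parent crossed to wild type, then outcross or change driver. If only retinal-fed larvae fail, check for light leaks and try less retinal.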